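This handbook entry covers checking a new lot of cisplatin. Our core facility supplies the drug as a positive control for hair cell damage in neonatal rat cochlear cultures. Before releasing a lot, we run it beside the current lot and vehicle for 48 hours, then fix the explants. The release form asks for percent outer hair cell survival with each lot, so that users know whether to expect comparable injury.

A surface image forms when phalloidin binds actin in the hair bundle and cuticular plate. Cisplatin can decapitate a cell while leaving these structures in place, so they still stain when no body remains. A bundle count therefore mixes cells with remnants and makes a lot appear less damaging. For release, a bundle counts only if it has an associated body.

1. Double-label every explant with phalloidin and a myosin VIIa antibody. This is the essential addition, because the antibody reveals the bodies.
2. Select 220 μm segments at 20% and 80% of the cochlear length, and record them separately. Sensitivity can vary with position, so unmatched fields could imitate a lot difference.
3. Scan from the bundle tips to the bottom of the cells and examine each plane. A collapsed stack can superimpose a remnant on a nearby body.
4. Record paired bundles and bodies as A, bundles alone as B, and bodies alone as C. Only A represents intact survivors. C is reported separately because losing a bundle need not kill a cell.
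5. Enter 100 × mean A for the lot / mean A for vehicle on the form. Score vehicle by the same rule so that the ratio compares like with like.
6. Log d = B / (A + B) for every group. The factor (1 − lot d) / (1 − vehicle d) converts bundle-based survival into intact survival and documents the bias.

Expect remnants at a level of several percent, but rely on the logged values, because that estimate comes from limited mouse evidence. Bundles alone can be adequate for gentamicin lots once a double-labeled pilot confirms that remnants are rare in our cultures. Mark older phalloidin-only cisplatin records as "bundles remaining, percent of control," note that they may modestly overestimate survival, and apply no blanket correction.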